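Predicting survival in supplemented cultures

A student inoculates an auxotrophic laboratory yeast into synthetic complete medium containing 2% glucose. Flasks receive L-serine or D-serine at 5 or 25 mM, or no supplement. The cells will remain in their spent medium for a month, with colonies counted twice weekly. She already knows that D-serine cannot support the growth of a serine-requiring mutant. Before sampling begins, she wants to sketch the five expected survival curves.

She should draw the 5 mM D-serine curve on top of the untreated one, with 5 mM L-serine above both. At 25 mM, she should place D-serine between untreated and L-serine. The benefit of D-serine appears at about 10 mM and then levels off, while that of L-serine keeps rising through 30 mM.

It is tempting to put both D-serine curves on the baseline. However, failure to feed a mutant shows only that a compound cannot replace the nutrient. An unchanged pH would be no firmer ground, since 10 mM D-serine prolongs survival without shifting it. The mechanism is unknown, and abundant L-serine might share it.

Once the counts arrive, she should calculate differences in mean lifespan, with confidence intervals, separately for each dose. L minus untreated measures total benefit, D minus untreated tests inertness, and L minus D measures the stereospecific advantage. Any follow-up with pathway mutants also needs both doses.

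Her sketch predicts only an ordering. It rests on a single strain and medium, so her own threshold may differ.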